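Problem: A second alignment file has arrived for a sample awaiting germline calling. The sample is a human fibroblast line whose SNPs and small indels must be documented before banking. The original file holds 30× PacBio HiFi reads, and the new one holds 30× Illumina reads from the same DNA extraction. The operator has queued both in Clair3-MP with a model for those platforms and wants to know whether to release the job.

Check the type and depth of the long reads first. Pooling platforms backfires when shallow, noisy reads, such as 10× R9.4.1 Nanopore, muddy the indel evidence from adequate Illumina coverage. These are deep, accurate HiFi reads, so that cause is absent. Release the job with both files. Adding Illumina may remove around half of the indel error left by HiFi alone.

Outcomes differ between labs, so confirm on a truth sample withheld from training, at matching depths, that joint F1 beats the better single platform for SNPs and for indels.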